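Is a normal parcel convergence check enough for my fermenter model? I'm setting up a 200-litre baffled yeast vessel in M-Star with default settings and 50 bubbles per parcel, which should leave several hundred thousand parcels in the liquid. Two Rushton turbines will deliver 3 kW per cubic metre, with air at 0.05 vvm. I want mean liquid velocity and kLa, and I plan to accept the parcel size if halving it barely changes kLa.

Start by identifying what moves the liquid. In your vessel it is the turbines, since 3 kW per cubic metre dwarfs the power that so little air supplies through buoyancy. Your plan is fine.

Parcel size causes trouble when gas drives the circulation. M-Star's default third-law coupling exponent of 0.5 gives a 50-bubble parcel only about seven bubbles' worth of force. In a pilot external-loop airlift, that costs about half the liquid velocity with hardly any sign in kLa, and you would set the exponent to 1 to match individual tracking.

Impeller-dominated flow is little affected by parcel size, as long as enough parcels are tracked. Your halving test is a sensible way to confirm that you have enough.

Run parcels of 50 until the flow and gas holdup level off, then average velocity and kLa over the steady period. Repeat with parcels of 25. If kLa agrees within your tolerance, keep 50 and the default coupling, and start your production runs.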